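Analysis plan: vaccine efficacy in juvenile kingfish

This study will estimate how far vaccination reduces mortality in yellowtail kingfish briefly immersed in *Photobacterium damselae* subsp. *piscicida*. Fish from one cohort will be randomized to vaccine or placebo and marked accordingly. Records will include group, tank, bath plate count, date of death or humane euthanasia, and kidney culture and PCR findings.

The conventional design titrates the bath on undamaged fish, but in this host mortality stays low and uneven up to 10⁷ CFU/mL, apparently because few bacteria cross the skin. Efficacy estimates would then rest on very few control deaths.

Subject to ethical approval, all trial fish will therefore receive one 1–2 mm tail incision under anesthesia, from a blinded operator, directly before a two-minute bath. As this approach is only lightly tested, a pilot spanning 10⁴–10⁷ CFU/mL, with intact comparators, must show dose dependence in duplicate tanks. The concentration yielding 60–80% mortality will be adopted.

Groups will be equally represented in every tank, because spread to uninjured fish is uncommon. Incised, sterile-bath controls will be kept both with them and on separate water. Infection confined to the cohabiting controls will indicate transmission, while culture-negative losses in both sets will suggest handling.

The primary outcome is relative percent survival, 100 × (1 − vaccinated mortality/control mortality), reported by tank and overall, with euthanized moribund fish counted as deaths. It may omit protection operating at the skin barrier.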